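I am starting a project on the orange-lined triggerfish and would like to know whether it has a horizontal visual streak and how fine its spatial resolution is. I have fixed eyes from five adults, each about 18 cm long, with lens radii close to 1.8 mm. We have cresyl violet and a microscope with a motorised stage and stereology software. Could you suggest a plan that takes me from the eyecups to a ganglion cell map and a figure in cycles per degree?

Your result will depend most on getting the vitreous off. In triggerfish it is thick and can adhere most firmly at the centre and along the horizontal meridian. Cells beneath it stain poorly, so simply staining and counting can turn a continuous streak into patches, with a peak two to three times too low.

1. Work on one retina first and keep the others in reserve, as several preparations may fail.

2. Remove the vitreous thoroughly without scraping the cell layer. Go back over the centre and meridian, and sketch any remnants. No removal technique is established as best, so judge yours by the staining.

3. Mount the retina ganglion side up, dry it overnight in formalin vapour, and stain it.

4. Before counting, compare the meridian with the periphery under the same illumination. Sparse tissue has dark cells set far apart. Faint tissue is missing data, and if it crosses the likely streak or peak, you need another retina. Normal peripheral counts do not clear the slide, and finer sampling will not repair it.

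5. Count about 200 sites, aiming for a coefficient of error below 0.1, then resample the peak at half the grid size.

6. If you cannot distinguish displaced amacrine cells, include them and say so. A uniform deduction tends to understate the peak.

7. Take focal length f as 2.55 times the lens radius, which gives 4.59 mm for a 1.8 mm radius. One millimetre of retina then subtends a = arctan(1/f), or about 12.3 degrees. Acuity is √D/(2a), where D is peak density in cells/mm².

8. Compare your map with cone topography and with relatives, allowing for body size. Shallow reef fish typically reach 4–27 cycles/degree. Reinspect the staining if you get a low, broken streak, or if behavioural acuity exceeds your estimate.

Separate peaks can be real, so report them if they recur in clean, evenly stained retinas.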